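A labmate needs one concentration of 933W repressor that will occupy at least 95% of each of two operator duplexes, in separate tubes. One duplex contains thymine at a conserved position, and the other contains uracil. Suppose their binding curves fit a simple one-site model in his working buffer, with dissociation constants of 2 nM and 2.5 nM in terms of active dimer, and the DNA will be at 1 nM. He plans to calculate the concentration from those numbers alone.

Similar thymine and uracil affinities cause trouble when they are used to argue that a methyl is not recognized. At one position in this repressor's operator, nearly equal Kd values hide very different footprints, and the methyl improves binding about fivefold or more when carried on cytosine. A claim about recognition would need the C:G versus 5-methyl-C:G comparison, perhaps with free and bound footprints.

His aim, however, is only to fill the sites. Occupancy follows from Kd and concentration, whichever contacts supply the energy, so he has everything he needs.

For a bound fraction f, the total active dimer required is Kd × f/(1 − f) + f × total DNA. The first term is the free protein, and the second is the protein held on DNA. He should use the weaker site, since satisfying it also satisfies the tighter one. With f = 0.95, this gives 2.5 × 19 + 0.95 × 1, or about 48.5 nM.

The plan is sound as written. He should round up and use 50 nM active dimer in both tubes.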